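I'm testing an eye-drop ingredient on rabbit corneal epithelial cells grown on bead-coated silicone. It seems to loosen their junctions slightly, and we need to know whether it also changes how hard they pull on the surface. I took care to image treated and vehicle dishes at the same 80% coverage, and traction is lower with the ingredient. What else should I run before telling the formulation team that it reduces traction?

Repeat with both groups at 80% and fully closed, side by side, varying seeding while keeping culture and exposure times equal. Controls can lose over half their traction on closure, so unchanged treated cells could switch from looking weaker to looking stronger. That possibility is unconfirmed for your cells.

Calculate ln(treated traction / vehicle traction) separately for each state, then estimate the difference with a confidence interval across at least three independent experiments. Graph the absolute values to see which group shifts. Until then, report a reduction at 80% only, noting that closure might reverse it.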